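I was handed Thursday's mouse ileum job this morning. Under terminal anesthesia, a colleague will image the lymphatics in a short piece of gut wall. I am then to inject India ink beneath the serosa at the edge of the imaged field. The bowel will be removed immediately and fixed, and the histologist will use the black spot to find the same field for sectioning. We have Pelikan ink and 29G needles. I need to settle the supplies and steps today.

What does this ink have to do? If I needed it to reveal the segment's draining node, India ink would be a poor choice, because in the mouse gut subserosa it sits without visibly draining. I would then want Chinese calligraphy ink, which stays local but also reaches the node in seconds.

Our histologist, though, is looking for the spot itself. The lymphatic imaging will already be finished, and nothing depends on ink traveling anywhere. A compact deposit is all I need, and India ink is a standard tissue marker that survives processing. I will use the bottle we have.

Once imaging ends, I will slide the needle in horizontally, bevel up, just outside the field, and inject enough to raise a tiny pocket. That will tell me the ink is in the wall. I will blot any leakage, note whether the mark lies proximal or distal to the field, and take a photograph. Before the piece goes into fixative, I will check that the dot is plainly visible. Nothing needs ordering.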